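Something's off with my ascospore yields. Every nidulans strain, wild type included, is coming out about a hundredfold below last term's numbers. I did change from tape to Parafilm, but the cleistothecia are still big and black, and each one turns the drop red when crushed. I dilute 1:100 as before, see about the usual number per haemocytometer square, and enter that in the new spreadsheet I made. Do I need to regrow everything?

No, don't regrow anything yet. My best bet is that the new spreadsheet leaves out the 1:100 dilution. You are seeing the usual number of spores per square at the usual dilution, so, provided the harvest and suspension volume are unchanged, your yield is normal. A missing factor of 100 would also explain why every strain has dropped equally. Big black cleistothecia full of red spores give you no reason to blame the Parafilm.

1. Enter a raw count from last term into the new sheet. If the result is a hundredfold below what you recorded then, the fault is in the calculation.

2. Work one sample by hand. On a standard Neubauer chamber, 0.1 mm deep, spores per ml equals the mean count per large 1 mm square, times 10,000, times the dilution factor. A count of 50 at 1:100 therefore means 50 million per ml in the original suspension. If the sheet gives 500,000, add the missing multiplication by 100.

3. If the dilution is already included, check the chamber factor and units. The factor of 10,000 applies only to the large square, and smaller squares need a larger multiplier.

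4. If the concentration is right, check the conversion to yield. Multiply by the original suspension volume in ml, then divide by the number of cleistothecia or the area harvested, as you did last term. Comparing the total in a 10 µl drop with an old figure per ml would also give exactly a hundredfold gap.

Once you have found it, recalculate this term's results from the raw counts, which are still good. Give the dilution factor and suspension volume their own labelled columns, and keep one old sample in the top row as a check. If the new sheet agrees with your hand calculation throughout, look at last term's formula in case the dilution was applied twice.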